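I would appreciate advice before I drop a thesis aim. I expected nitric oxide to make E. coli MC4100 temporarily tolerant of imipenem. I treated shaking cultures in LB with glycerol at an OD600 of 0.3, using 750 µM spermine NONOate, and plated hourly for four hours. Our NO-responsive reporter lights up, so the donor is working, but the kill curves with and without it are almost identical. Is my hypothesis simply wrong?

Keep the aim until you have tried minimal glucose medium, where a dose that barely helps in LB can let most cells survive. Your reporter shows that NO arrived. Protection seems to require a fall in proton motive force, which richly fed cells can largely avoid.

1. Grow and challenge exponential cultures in your broth and in minimal salts with 0.4% glucose. Hold density, shaking and doses constant.

2. Run no addition, donor, and roughly 50 µM CCCP, each with and without imipenem. CCCP uncouples the membrane and is your positive control. Only imipenem should kill by itself.

3. Express survival relative to starting CFU. Protection is log10(survival with donor and drug / survival with drug).

4. Following 15 minutes of NO, stain with 1 µM DiSC3(5) in amino acid buffer for LB cells or glucose buffer for minimal cells. Compare the brightening with untreated and depolarized controls.

If both effects are greater in glucose, report medium-dependent tolerance. If only CCCP rescues, investigate NO delivery and detoxification. Record growth too, since growth arrest has not been excluded as the explanation.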